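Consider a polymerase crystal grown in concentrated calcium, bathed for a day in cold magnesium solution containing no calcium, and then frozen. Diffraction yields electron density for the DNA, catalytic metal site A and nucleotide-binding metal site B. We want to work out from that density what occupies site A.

Density averages over all unit cells at freezing. Product, however, sums all earlier catalysis, and site B can exchange by its own route. Neither fixes the composition of A, which needs its own unknown.

Let calcium fill a fraction f of a fully occupied site A, with magnesium filling the rest. These ions have 18 and 10 electrons, so the average count is

18f + 10(1 − f) = 10 + 8f.

A calcium-only model with occupancy p supplies 18p electrons. With its B-factor held near those of its ligands, equating the counts gives

f ≈ (18p − 10)/8.

Complete exchange therefore predicts p near 0.56. Yet f can remain around 0.7-0.8 after such a soak, giving p near 0.9 and about six electrons that magnesium cannot explain.

Accordingly, start A at 0.7 calcium and 0.3 magnesium, and refine with their sum at most one, independently of B and product. That range is not established across crystal forms, so vary the start, compare the result with f, and seek calcium's anomalous peak. Without excess scattering, accept a light ion.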